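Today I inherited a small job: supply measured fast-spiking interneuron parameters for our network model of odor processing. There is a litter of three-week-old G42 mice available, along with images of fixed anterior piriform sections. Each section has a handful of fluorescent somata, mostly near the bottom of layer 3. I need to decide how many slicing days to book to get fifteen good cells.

Booking extra days would only help if these were the usual cells in smaller numbers. Such scant, deep labeling can mean another cell type. Although fast-spiking in neocortex, G42 cells in piriform adapt strongly, with roughly 450 MΩ resistance, 1 ms spikes and a 70 Hz ceiling. They would give our model the wrong neuron. I will request PV-Cre reporter mice, whose piriform cells are fast-spiking. Because the evidence is thin and comes from young animals, I will also patch a few cells from each line to confirm the difference.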